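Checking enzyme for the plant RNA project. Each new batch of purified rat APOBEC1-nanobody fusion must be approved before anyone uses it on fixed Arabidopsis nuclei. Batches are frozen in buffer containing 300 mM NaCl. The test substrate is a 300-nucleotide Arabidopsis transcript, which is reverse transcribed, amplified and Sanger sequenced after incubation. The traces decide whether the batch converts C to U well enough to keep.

The usual assay buffer has near-physiological salt, which can make a good batch look dead. Expect no visible editing at just 75 mM NaCl, or at 25 °C.

1. Prepare 20 mM Tris pH 7.5, 5 mM DTT and RNase inhibitor, aiming for about 20 mM final NaCl, because salt strongly inhibits the enzyme.
2. Count each component's salt as stock concentration × added volume / reaction volume. Just 2 µL of our enzyme in 30 µL supplies the whole allowance.
3. Incubate 1.2 µM enzyme with 0.1 µM RNA for 16 hours at 37 °C, because editing is slow. Include a no-enzyme tube to reveal noise.
4. Calculate T/(C+T) from sense-strand peak heights. Accept values near 25%, since even good batches edit only partially.
5. Compare 20, 50, 75 and 150 mM NaCl yourself, because these limits rest on one construct and results vary between labs.
6. On nuclei, bind and wash in ice-cold PBS to hold editing off. Rinse twice in cold low-salt buffer, then warm to 37 °C overnight to release it.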